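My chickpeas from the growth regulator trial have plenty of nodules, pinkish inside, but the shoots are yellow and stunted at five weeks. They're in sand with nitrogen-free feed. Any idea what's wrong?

My first suspect is the growth regulator, especially if it is a cytokinin or an auxin transport inhibitor such as TIBA or NPA. These can make legumes form pseudonodules, which contain no rhizobia and fix nothing, so the plants starve on nitrogen-free feed. In chickpea, those induced by cytokinin can turn pink inside as they mature, so a pinkish centre does not rule this out.

Look at your untreated, inoculated plants first. If they are green, the treatment is responsible in one of two ways.

- The structures may be pseudonodules, often squat, broad-based and crowded on thickened roots. Finding them on treated, uninoculated plants while untreated ones stay bare is strong evidence. Try doses ten and a hundred times lower.
- The nodules may be real, but the regulator is impairing roots or fixation. Lower the dose, or delay it until nodules have established.

If the untreated plants are yellow too, look for a shared cause.

- The strain may be ineffective, which yellows the oldest leaves first. Use fresh chickpea-specific Mesorhizobium, since pea and lentil inoculants will not do.
- The feed may be incomplete. Yellowing of the youngest leaves suggests iron shortage. Check sulphur, phosphorus and molybdenum too, and keep the pH near 6.5.
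- The sand may be waterlogged, salty or hot. Let it drain freely, flush weekly and keep the roots below about 28 °C.

The quickest direct check is to cut thin sections of five to ten nodules per treatment, including pink ones, stain with toluidine blue and look for large, dark purple central cells packed with bacteria, using a healthy plant's nodule for comparison. If that is unclear, crush surface-sterilised nodules onto yeast mannitol agar and allow 7 to 10 days for growth.

Meanwhile, give a few spare plants 5 mM potassium nitrate. Greening within a week or so confirms nitrogen starvation, while no response points to toxicity or another deficiency. Next time, include uninoculated plants at every dose and measure shoot dry weight and nitrogen, since counts alone can mislead.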